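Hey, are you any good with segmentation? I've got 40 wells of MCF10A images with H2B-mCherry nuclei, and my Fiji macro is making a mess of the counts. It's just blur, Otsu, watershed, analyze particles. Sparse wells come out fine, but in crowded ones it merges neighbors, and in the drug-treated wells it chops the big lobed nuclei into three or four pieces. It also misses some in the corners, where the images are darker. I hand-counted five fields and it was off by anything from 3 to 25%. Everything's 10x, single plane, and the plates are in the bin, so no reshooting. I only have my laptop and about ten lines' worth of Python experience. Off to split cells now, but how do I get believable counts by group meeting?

Switch to Cellpose, which runs on a laptop through a graphical interface and usually handles touching and lobed nuclei much better than watershed. Tuning your macro will mostly trade merges for splits.

First fix the corners in Fiji. Take a median projection of many sparse fields, blur it heavily, and divide every image by it with 32-bit output.

Install Cellpose 3, which is lighter on a laptop than version 4, and try the nuclei and cyto3 models on your five counted fields. Set the diameter to a typical measured nucleus in pixels, and lower the cell probability threshold if dim ones go missing. If lobed nuclei still split, correct five to ten crops in the interface, mixing control and treated cells, and train from that model. Then run the folder overnight with one terminal command, using the same model throughout. If installation eats more than an hour, use Fiji's StarDist plugin with its fluorescent nuclei model, which is good with crowding but weaker on lobes.

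Check against six fresh hand-counted crops covering sparse, crowded and treated wells, deciding beforehand how to count multinucleated cells and excluding micronuclei by size. Aim for about 5% error with no bias by treatment, since split nuclei would hide cell loss. Show that comparison and a few outline overlays at group meeting.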